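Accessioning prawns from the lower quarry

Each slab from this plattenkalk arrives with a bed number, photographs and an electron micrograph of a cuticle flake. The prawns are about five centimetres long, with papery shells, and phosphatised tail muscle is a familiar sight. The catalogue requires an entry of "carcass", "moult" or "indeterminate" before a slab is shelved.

1. Never assign status from lamination, even provisionally. That rule comes from lobsters, and a shed prawn shell can be as finely layered as a dead animal's. A laminated flake alone earns "indeterminate".
2. Check that similar prawns from that bed regularly retain muscle. Otherwise, emptiness may only reflect decay.
3. Inspect the whole body under white light and 365 nm ultraviolet. Enter "carcass" if you identify muscle, because moulting leaves none behind.
4. For seemingly empty bodies, collect emission spectra from several 1 mm² spots through a 410 nm long-pass filter. Divide each by its peak and compare with the quarry's known muscle and cuticle. Both luminesce, so brightness settles nothing.
5. Note whether the carapace is gone while sternum, limbs and pleon remain joined. Count this only with evidence of still water and rapid covering, because exposed corpses lose carapaces too.
6. Enter "moult" for well-exposed bodies lacking the expected muscle, with greatest confidence when step 5 agrees. Mark the remainder "indeterminate", and list your grounds so others can review them.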